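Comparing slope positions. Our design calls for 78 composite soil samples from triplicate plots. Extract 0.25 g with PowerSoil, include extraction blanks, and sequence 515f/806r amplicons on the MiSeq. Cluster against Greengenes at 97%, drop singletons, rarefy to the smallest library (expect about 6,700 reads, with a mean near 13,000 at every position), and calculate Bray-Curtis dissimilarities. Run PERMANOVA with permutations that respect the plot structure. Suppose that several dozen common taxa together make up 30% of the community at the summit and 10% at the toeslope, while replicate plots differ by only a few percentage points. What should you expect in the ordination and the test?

I first wonder whether discarding half the reads could erase this contrast. At 6,700 reads, these taxa contribute about 2,010 reads at the summit and 670 at the toeslope, with sampling error near half a percentage point against a 20-point difference. Rarefying and dropping singletons mainly remove rare taxa, which carry little weight in Bray-Curtis, and depth is similar across positions.

What else do the materials do? Beads lyse cells unevenly, clay binds released DNA, kit reagents add trace DNA, and primers favour some templates. To cancel the signal, these biases would need to differ severalfold between positions for these particular taxa. That is unlikely with DNA-rich soils processed alike, and the blanks cover reagent contamination.

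Finally, permuting whole plots limits the attainable p-value. Three plots at each of three positions allow roughly 0.004, although an isolated comparison of three plots against three cannot go below 0.1.

I expect summit and toeslope samples to separate clearly, probably along the first axis, with replicate plots grouping together. The shift contributes roughly 0.2 in underlying Bray-Curtis dissimilarity. The overall PERMANOVA should show a significant position effect, provided it spans more than those six plots, and rarefaction should not change that conclusion.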